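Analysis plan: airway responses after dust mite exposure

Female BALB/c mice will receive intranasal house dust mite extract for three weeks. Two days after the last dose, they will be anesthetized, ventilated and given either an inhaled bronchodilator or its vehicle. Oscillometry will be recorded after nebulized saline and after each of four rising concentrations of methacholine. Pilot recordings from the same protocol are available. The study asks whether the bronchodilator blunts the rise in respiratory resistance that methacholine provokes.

Oscillometry will supply the primary outcome. It would be a poor choice if we were asking about baseline compliance, which in this model looks only about 3% lower by oscillometry despite being about 35% lower on a full-range pressure–volume loop from degassed lungs. Our question, however, concerns resistance during methacholine challenge. Oscillometry follows that response as it develops, whereas a baseline loop from degassed lungs does not measure hyperresponsiveness. We will therefore use the standard dose–response analysis.

1. We will set group size from the pilot as n ≈ 16(SD/d)², where SD is the standard deviation of the primary outcome and d is the smallest reduction worth detecting. This gives about 80% power at a two-sided 5% level.
2. We will randomize treatment and testing order, and conceal assignments from the operator.
3. We will calibrate with each cannula and check for leaks. Anesthesia, end-expiratory pressure, recruitment inflations and nebulizer settings will be identical across groups.
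4. After each aerosol, we will record resistance at fixed intervals. Readings with breathing efforts or poor model fits will be rejected under rules set before unblinding.
5. For each mouse, we will take the peak resistance at each concentration and subtract its value after saline. The area under this dose–response curve will be the primary outcome.
6. We will compare the areas with Welch's t test, report the difference with its 95% confidence interval, and plot the complete curves. The mouse will be the unit of analysis.

A smaller area in treated mice will be reported as a reduced methacholine response, measured by oscillometry. That conclusion makes no claim about baseline compliance, so no degassing step is needed.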